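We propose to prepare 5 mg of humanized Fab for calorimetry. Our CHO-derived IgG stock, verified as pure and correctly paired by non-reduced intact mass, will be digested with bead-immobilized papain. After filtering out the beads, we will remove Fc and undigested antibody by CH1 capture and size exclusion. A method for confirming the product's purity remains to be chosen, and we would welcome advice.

Review: Continued digestion in storage is the obvious concern, but the papain leaves with the beads.

A subtler question is whether a size measurement can vouch for a product that might have equally large relatives. On gels of the protein LC3B, for example, a soluble intermediate can be mistaken for the lipid-linked form. With Fab expressed directly in CHO cells, some humanized Fd (VH-CH1) chains escape the chaperone BiP and form secreted homodimers that match Fab in CH1 binding, size and melting temperature.

That requires mispairing inside the cell, however. Your chains are already paired and verified, and papain simply cuts the arms off at the hinge. Routine checks will therefore serve. Run non-reducing and reducing gels, expecting about 50 and 25 kDa, confirm a single size-exclusion peak, and measure concentration by absorbance.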